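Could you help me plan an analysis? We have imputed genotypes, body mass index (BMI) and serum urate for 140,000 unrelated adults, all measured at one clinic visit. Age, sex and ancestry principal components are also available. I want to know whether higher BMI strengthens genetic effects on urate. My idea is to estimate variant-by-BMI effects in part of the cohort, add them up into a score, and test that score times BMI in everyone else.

Change the last step so that you multiply by a polygenic score for BMI. BMI is heritable, and urate might instead modify genetic effects on it. BMI would then contain a term g×urate, where g is a genetic value. Your scan would pick up g's variants, and your product would contain roughly g²×urate, which predicts urate automatically. The coefficient itself would be biased, so neither robust standard errors nor a second cohort would protect you. BMI's additive score does not carry that term.

1. Standardize both traits and split the cohort 80:20 into discovery and target sets.
2. In discovery, fit urate ~ aⱼGⱼ + BMI + bⱼ(Gⱼ×BMI) + covariates for each dosage Gⱼ.
3. In the same people, fit BMI ~ dⱼGⱼ + covariates.
4. In the target set, calculate and standardize S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_BMI = ΣdⱼGⱼ. Check that S_BMI predicts BMI, because the method is unsuitable if prediction is poor.
5. Fit **urate ~ S_add + BMI + S_int + S_int×S_BMI + covariates** and test the product's coefficient. Measured BMI stays in as a main effect.
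6. Exchange BMI and urate and repeat steps 2–5, including both scans.
7. Correct for both directions and any other trait pairs you try.

If only one direction is significant, that direction is supported, provided the other had reasonable power. If both are, modification may run both ways. A signal that appears only with measured BMI in the product remains unresolved.

Expect to lose power, since the score captures only part of BMI. Support for this approach comes mainly from simulation, so check it on your genotypes. Simulate null and one-way interactions, with and without exposure-dependent residual variance, and analyze each in both directions. Report what you find as evidence about directional asymmetry, since it does not identify a causal effect.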